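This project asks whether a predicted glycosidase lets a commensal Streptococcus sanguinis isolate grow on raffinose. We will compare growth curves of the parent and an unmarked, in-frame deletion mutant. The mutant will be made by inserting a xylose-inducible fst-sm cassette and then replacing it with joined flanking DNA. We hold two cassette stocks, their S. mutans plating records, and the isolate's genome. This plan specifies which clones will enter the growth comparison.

Survival on xylose will count as evidence of editing only after we demonstrate selection in this isolate at this locus. The existing records cannot establish that. Variants that are equivalent in S. mutans can diverge a thousandfold in a relative: repressor XylR(A7T) supports selection in S. gordonii, while XylR(A7S) gives almost none. A7S is also weaker in S. sanguinis. Only one strain of each of these two species supports those expectations, so we will make our own measurements and allow for outright failure.

1. We will sequence each stock's repressor, promoter, ribosome binding site, and toxin gene, since compensatory mutations can arise during construction. A7T will be the lead candidate and will be obtained if we lack it.

2. We will search the genome, including plasmids, for a matching antitoxin.

3. We will insert each variant at the glycosidase gene and plate dilutions of several clones with and without 1% xylose. R will be CFU/mL without xylose divided by CFU/mL with it.

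4. Clones will advance if R reaches 1,000 and uninduced growth is normal, because leaky toxicity favors suppressors. If R is near one, we will change variants. We will also test a second locus to separate host effects from site effects.

5. From measured R and estimated replacement frequency f, we will calculate p = f/(f + 1/R) and screen ln(0.05)/ln(1 − p) colonies, rounded up, for a 95% chance of a hit. At f = 0.001 and R = 1,000, this is five.

6. We will plate a no-DNA control beside the replacement transformation. Similar counts will warn us that many survivors retain the cassette. Only clones with confirmed marker loss and a sequenced deletion will enter the growth comparison.

7. We will attribute a raffinose growth defect to the gene only if complementation restores growth, since a secondary mutation could otherwise explain it.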